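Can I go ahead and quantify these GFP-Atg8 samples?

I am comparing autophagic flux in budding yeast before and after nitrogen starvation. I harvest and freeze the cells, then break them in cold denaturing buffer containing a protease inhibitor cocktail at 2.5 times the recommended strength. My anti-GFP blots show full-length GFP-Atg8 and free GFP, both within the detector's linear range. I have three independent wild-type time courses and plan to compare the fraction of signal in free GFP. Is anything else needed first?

Your cocktail first meets the sample in the lysis buffer, after the biology you are measuring has stopped. Its job is to preserve the bands during extraction, so you can go ahead.

Inhibitor timing becomes a concern when living cells sit in a lysosomal blocker and their extra Atg8 puncta are read as flux. They have time to respond to the drug and may form dots unrelated to autophagy. In that design, you run an autophagy-null strain with the same reporter through the pilot and end treatment before it responds. Your cultures never had such an incubation, so there is no exposure window to find.

Subtract local background from each band and calculate free GFP/(free GFP + GFP-Atg8) for every lane. Plot that fraction against starvation time, keeping the three experiments visible and using the unstarved samples as the baseline. GFP resists vacuolar digestion relatively well, so a rising fraction indicates cumulative delivery and processing of the reporter. Describe it as a relative measure of flux.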